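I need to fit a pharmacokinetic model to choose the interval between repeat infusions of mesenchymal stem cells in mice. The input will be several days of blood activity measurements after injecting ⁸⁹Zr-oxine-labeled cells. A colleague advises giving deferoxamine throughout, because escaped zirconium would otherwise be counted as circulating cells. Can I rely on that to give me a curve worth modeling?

Yes. Deferoxamine lowers total blood signal roughly sixfold, bringing it into approximate agreement with donor DNA counts. Without it, your model would greatly overstate cell exposure.

Give 50 mg/kg intramuscularly 30 minutes before the cells and three times daily thereafter, expecting little effect for the first four hours. Keep an unchelated comparison group. Convert donor qPCR counts to percent injected dose per gram as 100 × cells per gram ÷ cells injected, and compare areas under the curves, since correlation can hide a severalfold error. If the areas roughly agree, fit the chelated curve. Otherwise, fit the qPCR curve.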